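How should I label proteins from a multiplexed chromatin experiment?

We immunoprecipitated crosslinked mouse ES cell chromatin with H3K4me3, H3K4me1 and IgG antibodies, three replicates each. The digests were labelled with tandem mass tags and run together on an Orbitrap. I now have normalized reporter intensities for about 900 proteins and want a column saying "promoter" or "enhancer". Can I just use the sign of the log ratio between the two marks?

Use the sign provisionally, but first mark every PRC1 and PRC2 subunit as unreliable.

Whatever instrument reads the sample, the antibody selects fragments by their marks, so a protein's ratio summarizes its entire footprint. Polycomb footprints extend for kilobases around weakly active promoters, through chromatin with little of either mark. Expect log ratios near zero, with PRC2 slightly favoring H3K4me1 and being mislabelled as an enhancer binder. PRC1 may fall on the other side. More precise quantification can make that small difference statistically significant without making the label right.

Average the replicates, retain proteins clearly enriched over IgG, and report log2(H3K4me3/H3K4me1) beside each label. Annotate Polycomb enhancer calls as "possibly around repressed promoters". Call other near ties ambiguous, since they need not indicate binding to both elements.

The evidence for this pattern is limited and comes from emPAI scoring, so calibrate it on your reporter intensities. For proteins with ChIP-seq data, correlate binned signal with each mark, inspect whole domains with their flanks, and let the margins of the wrong calls set your near-tie cutoff.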